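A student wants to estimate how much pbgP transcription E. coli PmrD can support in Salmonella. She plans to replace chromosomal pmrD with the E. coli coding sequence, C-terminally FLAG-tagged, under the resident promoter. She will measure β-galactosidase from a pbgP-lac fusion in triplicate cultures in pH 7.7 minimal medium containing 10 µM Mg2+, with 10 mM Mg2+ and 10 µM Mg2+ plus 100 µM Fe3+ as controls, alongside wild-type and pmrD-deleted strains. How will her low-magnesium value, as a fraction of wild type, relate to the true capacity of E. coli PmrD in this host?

I start with what drives the reporter. At pH 7.7 in low magnesium, PhoP activates pmrD, and PmrD protects phosphorylated PmrA, which activates pbgP. Without added iron or mild acid, direct stimulation of PmrB should be small, so the signal should depend strongly on PmrD. Keeping the resident promoter and Salmonella PmrA and PmrB makes this a fair test in the intended host. The weak connection between these systems in E. coli itself need not carry over, because its PmrB is a different protein.

I do wonder about the tag, since PmrD has only about 85 to 90 residues and works by binding a partner. To distort the estimate substantially, FLAG would have to obstruct that contact or appreciably change the amount of folded protein. But it is only eight hydrophilic residues at a terminus, a modification that is usually tolerated, and nothing here points to interference. I can't exclude a modest effect, but I wouldn't assume the value is an underestimate. An untagged replacement would become worthwhile if activity were unexpectedly poor.

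I also consider whether PmrD-independent expression could flatter the result. That would matter if the deletion strain gave a sizeable share of wild-type activity, which is unlikely in this medium and which she measures directly. High magnesium should give low activity in all strains, while iron should induce even the deletion strain, confirming that the downstream pathway works.

I therefore expect her low-magnesium fraction to be a reasonable estimate of the transcription that E. coli PmrD supports in Salmonella when expressed from the resident locus, with no evident large bias in either direction. For the specifically PmrD-dependent fraction, she should subtract the deletion value from both the replacement and wild-type values before dividing. A result near one would mean essentially full substitution under these conditions.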